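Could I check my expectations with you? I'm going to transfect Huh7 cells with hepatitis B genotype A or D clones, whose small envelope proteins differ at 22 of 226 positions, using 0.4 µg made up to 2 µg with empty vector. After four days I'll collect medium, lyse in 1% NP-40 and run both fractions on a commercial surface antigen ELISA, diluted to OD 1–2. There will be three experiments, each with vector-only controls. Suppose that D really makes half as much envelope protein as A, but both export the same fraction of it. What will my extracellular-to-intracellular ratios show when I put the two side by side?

Surface antigen ELISAs were developed for serum particles, and they rely on folded, disulfide-bonded epitopes displayed in multiple copies. Culture medium contains essentially that material. An NP-40 lysate contains a mixture of assembled antigen and immature protein. The mild detergent leaves disulfides intact, so much of the antigen remains detectable, although recovery need not match that from medium.

The main concern is that the 22 substitutions could alter antibody binding. If D were detected only 70% as well as A, however, that factor would appear in both numerator and denominator and cancel. Poorer detection in lysate would shift both genotypes' ratios together. A false difference requires an effect specific to both genotype and fraction, such as D's epitopes being selectively lost in detergent. To mimic twofold better secretion, that extra loss would have to be about half. This is possible, but unlikely for two wild-type proteins in a kit designed to recognise common genotypes. Adding lysis buffer to each genotype's medium would check the detergent effect.

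D's lysate will also need about half as much dilution, so it will carry more detergent into the well. After substantial dilution this should matter little, and reading all samples at similar ODs within the kit's linear range limits curvature errors.

The two ratios should therefore be about equal. After correction for blanks, dilution and total volume, D should give roughly half of A's signal in both fractions, assuming similar antibody recognition. The shared ratio supports equal secretion efficiency, although it is not an absolute measure of the fraction exported.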